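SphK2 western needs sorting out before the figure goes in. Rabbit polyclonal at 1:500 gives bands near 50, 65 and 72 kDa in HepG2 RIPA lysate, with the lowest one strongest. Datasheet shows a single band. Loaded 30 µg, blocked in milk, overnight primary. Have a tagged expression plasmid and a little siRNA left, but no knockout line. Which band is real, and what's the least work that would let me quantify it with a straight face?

The 65 and 72 kDa bands are the best candidates, and both could be real, since SphK2 has isoforms of roughly 65 and 69 kDa. The strong 50 kDa band is probably cross-reactivity, but size alone won't settle it.

Spend the siRNA on one experiment. Reverse-transfect HepG2 in a 12-well plate with 20 nM SPHK2 or control siRNA, checking that it targets both isoforms, and harvest at 72 hours. Transfect the plasmid into another well. Run them on an 8% gel with your current blotting conditions, loading only 1 to 3 µg of the overexpression lysate, a lane apart so it doesn't swamp its neighbours. The tagged protein confirms recognition, though it will run a little high.

Quantify whichever band clearly drops with knockdown, ideally by 70% or more. If both upper bands drop, sum them and say so. Include 7.5, 15 and 30 µg of control lysate to check linearity, normalise to total protein, and put the uncropped validation blot in the supplement. Your existing blots are usable if that band is resolved and within the linear range.

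Save some cells for qPCR in case nothing drops. If the mRNA fell well and the bands didn't, switch to a knockout-validated antibody rather than optimising this one.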